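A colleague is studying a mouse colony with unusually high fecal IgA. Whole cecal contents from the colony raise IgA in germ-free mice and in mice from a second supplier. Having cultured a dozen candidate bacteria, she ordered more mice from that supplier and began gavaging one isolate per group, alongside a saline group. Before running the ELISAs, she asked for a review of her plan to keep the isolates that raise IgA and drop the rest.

Change the recipients before dropping anything: use mice from the high-IgA colony whose IgA excess has been removed by an antibiotic. Her cecal transfers delivered each bacterium together with its neighbors, so they do not show that a purchased mouse can respond to one isolate. A real driver could fail for want of partners or space. Germ-free mice lack those partners too, while treated colony mice may retain them.

She should pilot a drug that depletes the candidates, spares part of the community, and keeps IgA down after withdrawal for the whole assay. After stopping it, she should give each isolate daily for eight days. Untreated and antibiotic-only colony mice, both given saline, provide the reference levels. Dividing an isolate's rise above the antibiotic-only mean by the gap between those controls gives the fraction restored.

Positives from her current run will be informative, but negatives will be inconclusive. Evidence for the replacement design is limited, so she should also check that the pooled isolates bring IgA back in treated mice.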